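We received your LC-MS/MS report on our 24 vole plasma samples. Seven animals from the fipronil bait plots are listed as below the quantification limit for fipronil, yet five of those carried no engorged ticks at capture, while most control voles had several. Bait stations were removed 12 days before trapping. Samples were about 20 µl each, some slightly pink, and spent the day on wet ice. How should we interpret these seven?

Treat these seven as having no quantifiable parent fipronil at capture, which does not mean they were unexposed. Most likely, at least some ate the bait and had since converted it to fipronil sulfone. Rodents make this metabolite quickly, it persists much longer than the parent, and it also kills ticks. Twelve days after bait removal, low fipronil with continuing protection is unsurprising.

The most useful next step is to get sulfone results for all 24 samples. If these aren't on your report, ask us whether enough plasma or extract remains, as the first analysis may have used most of the 20 µl. Also ask whether the seven showed fipronil peaks below the quantification limit, and whether any needed dilution for short volume, which raises that limit.

Sulfone in the five without engorged ticks, with little or none in the other two, would support a treatment effect. If neither compound is found, those voles may have eaten little bait, eaten it early or moved in recently. They could also lack engorged ticks by chance, as some of your controls apparently did, so tick status alone can't establish exposure. Recapture records and distance from the nearest station would help here.

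Handling is an unlikely explanation. A day on wet ice should cause little loss, and slight pinkness indicates mild haemolysis, which is usually tolerable. If the seven are disproportionately the pink ones, their internal standard responses should be checked for suppression.

For now, report them as below the limit, state its value, and avoid entering zeros. Keep all seven in the bait group when comparing plots, since dropping them would bias your efficacy estimate.

Next time, request both compounds, collect nearer 50 µl of plasma if body weight allows, and separate and freeze it promptly. Sampling some voles during the last days of baiting would confirm uptake, and rhodamine B in the bait gives an independent record of feeding in the whiskers.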